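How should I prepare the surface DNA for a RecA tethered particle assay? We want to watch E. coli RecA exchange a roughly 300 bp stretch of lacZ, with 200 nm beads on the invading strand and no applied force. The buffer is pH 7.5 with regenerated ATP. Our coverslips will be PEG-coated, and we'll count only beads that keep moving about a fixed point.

Best answer: Beads sticking to glass is the usual fear, but your coating and mobility criterion deal with that. Think instead about how the incoming molecule gets into a small, immobilised partner. When everything it could pair with is already paired, contacts may come and go without taking hold, probably because starting is the difficult step.

The obvious choice here, an end-labelled PCR product, presents just that obstacle. Short blunt duplexes almost never exchange in this assay at pH 7.5, so you could lose weeks blaming your protein.

Build a target with exposed ends:

1. Design a 5′-anchored strand fully complementary to the invader, and an outgoing strand that leaves 35–40 nucleotides uncovered at both ends.
2. Amplify each separately, using nested primers for the outgoing strand and a 5′-phosphorylated primer for each unwanted strand.
3. Remove the unwanted strands with lambda exonuclease and gel-purify the survivors.
4. Anneal them and gel-purify again, to exclude bare anchored strands that could capture beads directly.

With filaments preformed in 2 µM RecA and 2 mM ATP, expect roughly 10–20% of encounters to survive washing, and very few without RecA.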